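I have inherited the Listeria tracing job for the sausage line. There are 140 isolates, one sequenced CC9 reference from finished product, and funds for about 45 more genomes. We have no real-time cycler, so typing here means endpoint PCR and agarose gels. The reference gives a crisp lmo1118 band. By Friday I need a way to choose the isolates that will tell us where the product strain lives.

I must drop an isolate only when it gives a convincing band for another clonal complex. An empty lmo1118 lane is insufficient, since the reference's closest relatives may have lost that gene, whichever instrument I use. I'll put the negatives through PCRs for our other complexes, commonest first. Without Ct values, I'll define a convincing band using known positives and negatives at matched DNA input, leaving faint bands unassigned. Whatever remains gets a species check and first claim on sequencing, followed by a spread of positives. Genome-wide distance will decide the matches.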